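A pain researcher would assume that killing Trpv1-lineage neurons in mice spares position sense. But some position-sensing neurons serving the back express that gene in the embryo and are marked too. Checking only the legs misses them, so postural changes could be wrongly blamed on lost pain sensation.

I also read that a fluorescent fatty acid lights up gut granules most brightly in ordinary late nematode larvae, but mostly fat droplets in newly dormant daf-2 larvae, possibly because these stockpile fat. In both cases, a label's meaning fails to travel.

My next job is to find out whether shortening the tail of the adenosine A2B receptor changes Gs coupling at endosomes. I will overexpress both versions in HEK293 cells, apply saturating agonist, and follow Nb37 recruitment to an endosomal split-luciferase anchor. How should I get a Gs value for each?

I would be trusting a label in a place where I haven't checked it, and there it may gather up strangers. Nb37 corresponds to the dye, and endosomes to the unfamiliar larval stage. The stranger is Gq/11, known to supply most of this particular endosomal response. I could mistake a change in Gq/11 coupling for one in Gs.

Since Nb37 reports both families, I will give each version 1 µM YM-254890 for 30 minutes to inhibit Gq/11, alongside matched DMSO controls. The drug stays in during recording. I will compare the vehicle-corrected responses that remain, expecting the full-length receptor's to be much reduced.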